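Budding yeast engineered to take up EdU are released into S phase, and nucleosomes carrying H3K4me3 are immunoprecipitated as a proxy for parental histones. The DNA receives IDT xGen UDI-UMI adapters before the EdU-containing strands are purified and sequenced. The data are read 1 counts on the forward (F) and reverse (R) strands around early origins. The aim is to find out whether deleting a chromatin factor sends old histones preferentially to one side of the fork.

The score follows from tracing a molecule from fork to read.

DNA grows from 5′ to 3′. To the right of an origin, the new leading strand is therefore the forward strand, and to the left it is the reverse strand. Call the histone-associated amounts of new forward and new reverse DNA W and C. Then P = (W − C)/(W + C) is positive on the right and negative on the left whenever histones prefer the leading strand.

Next, connect molecules to counts. A generic Y-adapter would suggest F = W and R = C. With xGen UDI-UMI adapters, however, the sequence obtained is reportedly complementary to the captured strand, so R = W and F = C. Hence:

**P = (R − F)/(R + F).**

Using F − R in the numerator would silently turn leading into lagging.

The adapter step is a thinly documented premise and should not be assumed for other UMI designs. Test it by treating an mcm2-3A strain identically. Its parental histones favour the leading strand, so an apparent lagging preference exposes an inverted sign.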